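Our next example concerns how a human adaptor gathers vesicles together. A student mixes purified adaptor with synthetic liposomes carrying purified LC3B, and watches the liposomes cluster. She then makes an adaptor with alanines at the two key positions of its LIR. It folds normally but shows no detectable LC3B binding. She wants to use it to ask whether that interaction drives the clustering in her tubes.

Can she? In a human cell we would hesitate, because such a mutant can lose LC3B and keep working through other ATG8 paralogs. We would add a deletion of the core and its C-terminal flank, and check both mutants against all six. But think about what she pipetted. LC3B is the only ATG8 there, so no relative can stand in. Her mutant will do. She should compare it with wild type at equal concentrations, include bare liposomes, and read lost clustering as evidence that LC3B binding drives it in this mixture.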